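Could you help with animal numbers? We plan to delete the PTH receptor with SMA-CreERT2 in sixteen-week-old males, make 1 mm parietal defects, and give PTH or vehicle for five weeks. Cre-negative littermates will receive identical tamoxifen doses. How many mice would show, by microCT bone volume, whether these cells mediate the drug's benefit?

Tamoxifen's own action on bone is the usual concern, but your matched dosing covers it. Before counting mice, notice that your endpoint merges sources that needn't respond alike, so the steady ones will mute the others. Melon growers' seed offers an example: salt can raise a compound mainly in early sprouts, and mixing in late ones blurs the rise.

Your steady source is the dural surface, which makes about 60% of new bone and largely escapes this driver. Halving the rest cuts new bone by only 20%, and old bone in the scan shrinks that further. You could wrongly dismiss these cells.

Base your numbers on outer-surface and leading-edge new bone instead. Confirm labeling there in injured reporters, then trace both sites, and the dural side for comparison, on central sagittal sections from a pilot. Average each area per mouse, and use that variance to power the genotype-by-treatment interaction at the labeled sites.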